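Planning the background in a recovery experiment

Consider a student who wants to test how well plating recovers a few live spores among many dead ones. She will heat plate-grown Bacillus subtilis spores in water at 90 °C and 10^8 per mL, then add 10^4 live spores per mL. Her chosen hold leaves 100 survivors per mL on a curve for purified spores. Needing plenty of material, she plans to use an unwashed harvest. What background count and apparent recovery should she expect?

She should expect more than 100 survivors per mL, and an inflated recovery if she assumes that figure. In dense aqueous suspension at this temperature, crude plate-grown spores die more slowly than purified spores from the same harvest. The cause has not been identified, and no established factor converts one curve into the other.

The error passes directly into her result:

Recovery = (count after addition − background count)/count added.

A background of 100 per mL is only 1% of the addition. If the hold were to achieve four logs of killing instead of six, the background would equal the addition, and perfect recovery would appear to be about 200%. That arithmetic shows the stakes, but the actual shortfall must be measured. Subtracting a heated blank helps, although a large background can still swamp a small addition.

The essential step is to compare survival curves before making the bulk material. She divides each of two independent harvests into unwashed and purified portions, recording how each is handled. She matches their preheating, storage time and viable counts, then heats them in parallel in water at 90 °C. Timed samples are plated until the counts reach 100 per mL. She reads the required times from the curves themselves, since a bend makes six times the tenfold kill time an unreliable estimate. The work needs several days, and full purification adds about a week.

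If the times agree well within her margin, one curve is enough. If the harvests disagree, she follows the slower curve while examining more. If the unwashed portions lag by more than replicate variation, the first thing to try is a constant preparation method with the hold taken from their curve.

She should then verify that hold at the full working volume, and add the live spores only after a heated blank shows an acceptably low background.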